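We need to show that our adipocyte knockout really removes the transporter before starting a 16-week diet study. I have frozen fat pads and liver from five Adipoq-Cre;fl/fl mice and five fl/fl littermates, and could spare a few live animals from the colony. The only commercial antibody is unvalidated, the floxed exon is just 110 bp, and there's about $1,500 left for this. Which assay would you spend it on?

I'd spend it on RT-qPCR with one primer inside the floxed exon, since assays elsewhere can detect surviving mutant transcript.

1. Run all ten frozen fat samples, with liver as the specificity control, for a few hundred dollars. Expect residual signal from nonadipocytes.
2. Repeat on collagenase-isolated, floated adipocytes from two or three live mice per genotype. Roughly 90% loss would be convincing.
3. Amplify cDNA across the flanking exons and Sanger sequence the shorter product. Losing 110 fully coding bases shifts the frame.

That justifies starting the diet, though it doesn't directly prove protein loss. Put the remainder toward substrate uptake in those adipocytes if an established assay exists. Otherwise, try the antibody on unboiled membrane fractions, trusting only a band that disappears in knockouts. If the allele is untested in fat, include wild-type samples in either assay, since floxing alone can sometimes lower protein despite normal qPCR.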